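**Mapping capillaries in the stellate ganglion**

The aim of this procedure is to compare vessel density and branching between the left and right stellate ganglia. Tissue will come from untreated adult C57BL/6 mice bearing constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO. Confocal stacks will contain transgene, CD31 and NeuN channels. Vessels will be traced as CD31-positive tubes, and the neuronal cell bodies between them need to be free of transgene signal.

This cross labels nearly every neuron in the nodose and lumbar dorsal root ganglia, and experiments that those sensory cells could influence need repeating with Tie2-Cre. The stellate is a sympathetic ganglion whose neurons show no detectable expression, so the standard imaging workflow is suitable.

1. **Fix and stain both sides together.** Matched handling keeps processing differences from looking like anatomical ones.
2. **Process a Cre-negative, allele-positive littermate alongside them.** Its tissue sets the background for the transgene channel.
3. **Acquire all stacks at the same settings and voxel size.** Fine branches must be equally visible in each sample.
4. **Trace structures that are both tubular and CD31-positive.** Marker and shape together establish that each is a vessel.
5. **Divide vessel length and branch count by the tissue volume imaged.** This allows for differences in sample size.
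6. **Pair left and right values within each mouse.** The animal is the independent unit.

Keep Cdh5-Cre for this work and report the vessel measurements directly.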